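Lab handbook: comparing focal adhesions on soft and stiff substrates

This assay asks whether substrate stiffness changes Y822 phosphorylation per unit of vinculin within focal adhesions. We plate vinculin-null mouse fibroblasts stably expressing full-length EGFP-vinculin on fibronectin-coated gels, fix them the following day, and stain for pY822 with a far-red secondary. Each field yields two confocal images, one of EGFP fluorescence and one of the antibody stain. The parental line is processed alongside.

Masking on total vinculin misleads when an antibody misses the modified pool, as V9131 and V4505 miss cytoplasmic pY822 puncta in fixed developing mouse heart. Here the vinculin carries its own fluorophore, so detection needs no accessible epitope. Use the standard mask and ratio.

1. Acquire the channels sequentially at constant, unsaturated settings, because bleed-through and clipping distort ratios.

2. Inspect the parental cells. They lack vinculin and therefore show how much signal is autofluorescence or off-target staining.

3. Subtract local background from each channel, since an offset disproportionately affects dim adhesions.

4. Segment adhesions on EGFP with one rule for both substrates. There is no untagged endogenous vinculin, so this outlines phosphorylated and unphosphorylated molecules alike.

5. Divide mean pY822 by mean EGFP within each adhesion. This corrects for how much vinculin was recruited.

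6. Average per cell and then per independent plating, because adhesions sharing a cell are not independent replicates.

7. Report stiff relative to soft. The channels differ in brightness per molecule, so the ratio measures relative phosphorylation.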